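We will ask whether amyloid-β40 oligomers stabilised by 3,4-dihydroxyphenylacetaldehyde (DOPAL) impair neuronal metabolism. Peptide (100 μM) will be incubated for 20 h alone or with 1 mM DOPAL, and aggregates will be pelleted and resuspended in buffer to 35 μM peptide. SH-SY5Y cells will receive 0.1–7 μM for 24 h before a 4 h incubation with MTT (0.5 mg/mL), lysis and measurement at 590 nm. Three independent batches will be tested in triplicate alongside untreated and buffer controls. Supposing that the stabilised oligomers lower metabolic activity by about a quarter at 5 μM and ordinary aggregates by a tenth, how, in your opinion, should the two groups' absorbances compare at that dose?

Let's start with what reaches the cells, because leftover DOPAL could be toxic in its own right. We begin with ten DOPAL molecules per peptide, so removing none would put 50 μM into a 5 μM dose. But we pellet the aggregates and discard the liquid. If a few percent stays behind and peptide recovery is reasonable, we deliver roughly 1–3 μM, and less after 20 h of oxidation and reaction with peptide. Appreciable toxicity generally takes tens of micromolar or more, so carryover is unlikely to explain the gap. DOPAL bound to the peptide is part of the material we mean to test.

Next we ask what the absorbance measures. It follows the formazan made by the cells, and lysis lets us count both internal deposits and surface crystals. Amyloid can speed formazan export and curtail further MTT reduction, which could push either group below its true metabolic activity. To erase our gap, though, it would have to take about another sixth off the ordinary aggregates beyond any effect on the oligomers. Both groups receive the same dose of aggregated peptide, so we would expect some of this effect to be shared. An ATP measurement at 5 μM would check it before we attribute the whole decrease to metabolism.

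We should therefore expect lower absorbance with the stabilised oligomers, at roughly 75% of the buffer control after background subtraction, against roughly 90% for ordinary aggregates. If the control reads 1.00, that means about 0.75 and 0.90, a ratio near 0.83.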